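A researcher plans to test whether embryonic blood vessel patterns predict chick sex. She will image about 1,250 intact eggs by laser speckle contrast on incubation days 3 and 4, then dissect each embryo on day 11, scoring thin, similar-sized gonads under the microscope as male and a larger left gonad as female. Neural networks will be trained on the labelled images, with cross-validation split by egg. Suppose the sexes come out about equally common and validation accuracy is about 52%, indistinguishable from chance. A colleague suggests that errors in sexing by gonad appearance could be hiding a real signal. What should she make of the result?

Let's start with what we would see down the microscope. By day 11, the female's right gonad is regressing while the left has enlarged, whereas the male has two similar testes. This divergence is visible from about day 8 or 9, so we have a margin of a couple of days. Delayed embryos and damaged dissections might give us, roughly, a few percent wrong labels.

Now we can ask how much signal that would erase. If a fraction e of labels is flipped at random, the measured advantage over chance shrinks by a factor of 1 − 2e. With 5% errors, a true 80% classifier scores 77%, and a true 60% classifier scores 59%. To drag 80% down to 52%, we need about 47% errors, which amounts to sexing by coin toss. Even hiding 60% takes 40% errors. Wrong labels also make training less efficient, but a few percent among about 1,000 training eggs should cost little.

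Beside that we put the sampling uncertainty. With 1,250 eggs, the standard error is about 1.4 percentage points, so 52% means roughly 49–55%. Correcting for 5% mislabelling lifts the upper end by only about half a point.

So she should accept the negative result: these networks found no useful sex signal in day 3 and 4 speckle images, and gonad scoring is very unlikely to be the reason. A tiny effect, or one visible with other imaging, remains possible, but resexing the embryos by PCR would not be expected to rescue this approach.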